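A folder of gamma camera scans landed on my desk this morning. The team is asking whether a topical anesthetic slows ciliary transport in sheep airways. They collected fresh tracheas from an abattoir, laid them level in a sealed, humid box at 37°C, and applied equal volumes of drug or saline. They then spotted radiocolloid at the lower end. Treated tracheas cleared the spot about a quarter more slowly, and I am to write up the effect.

Before I credit tracer movement to cilia, I ask what else could carry it. In an animal that is breathing, even quietly under anesthesia, outgoing air can maintain most of the clearance after the cilia have stopped. A small slowdown could then mean complete arrest. That masking has not appeared equally in every lab, so with live scans I would check for it by repeating the assay just after euthanasia at 37°C.

Here the tracheas sat in a sealed box, detached from any lungs. Nothing was moving air through them, so that source of transport is absent and I have no reason to ask for another experiment.

I will go ahead with the standard calculation. For each trachea, percent cleared is 100 × (1 − remaining counts/initial counts). I will choose the early linear window from the saline curves, fit a slope for each specimen, and compare the groups. My report will say that the drug lowered cilia-driven transport by about a quarter in isolated sheep trachea, and will give the uncertainty around that estimate.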